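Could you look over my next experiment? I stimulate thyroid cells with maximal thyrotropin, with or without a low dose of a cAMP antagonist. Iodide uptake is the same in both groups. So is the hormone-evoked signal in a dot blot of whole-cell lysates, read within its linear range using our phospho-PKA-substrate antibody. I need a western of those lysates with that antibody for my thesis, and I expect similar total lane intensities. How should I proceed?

Each readout has its own signaling reserve, so a cell function can survive an inhibitor that lowers bulk phosphorylation. That would matter if iodide uptake were your only evidence. However, your dot blot has already measured bulk phosphorylation in the same lysates with the same antibody, and it supports your expectation directly.

Go ahead with the western. Load equal protein from basal and stimulated samples, keep the exposure linear, and compare whole-lane increases over basal. Expect similar totals with and without this dose of antagonist.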